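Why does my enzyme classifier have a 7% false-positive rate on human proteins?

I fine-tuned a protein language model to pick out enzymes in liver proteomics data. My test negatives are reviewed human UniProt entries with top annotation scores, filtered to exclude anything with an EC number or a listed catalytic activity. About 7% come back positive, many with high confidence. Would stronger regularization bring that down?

Check the labels first, because your filter admits enzymes whose activity is described elsewhere in the entry. Confidence alone cannot separate those from model errors. Ignoring predictions, put every negative into one of four bins: explicit catalytic Gene Ontology term, enzyme-like name or family, established noncatalytic function without catalytic evidence, or unclear. Watch for pseudoenzymes. Now calculate the percentage called positive per bin. An excess in the first two suggests that 7% overstates your error. Judge any regularization on the noncatalytic bin, both alone and pooled with the unclear one.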